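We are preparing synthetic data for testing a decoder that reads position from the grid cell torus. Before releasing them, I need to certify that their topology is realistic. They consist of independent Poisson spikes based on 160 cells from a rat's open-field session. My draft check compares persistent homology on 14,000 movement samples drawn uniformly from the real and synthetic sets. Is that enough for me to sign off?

No, because uniform draws tend to wash out a recorded torus while helping a Poisson one. Keeping the most active samples tilts the comparison the other way. Make your main check include both your draw and the 14,000 highest-activity movement samples from each set, all analyzed alike. Add a synthetic control with every rate multiplied by the same rectified cosine mixture, averaging one and matching your spike spectrum's peaks. Measure the gaps yourself, since their size is uncertain, and certify a generator only if it follows the recording under both rules.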